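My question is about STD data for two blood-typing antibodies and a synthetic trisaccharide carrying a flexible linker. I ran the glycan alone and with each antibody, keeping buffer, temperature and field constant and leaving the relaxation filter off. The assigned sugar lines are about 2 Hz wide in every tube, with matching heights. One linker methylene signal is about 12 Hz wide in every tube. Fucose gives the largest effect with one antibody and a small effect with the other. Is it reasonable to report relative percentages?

It is reasonable for both antibodies. The deciding information is that your linewidths are the same in every tube, including the one without protein.

Percentages become misleading when adding a protein severely broadens particular ligand signals. Those protons may be in the binding site yet show no STD, and the scale then gets anchored to some other proton. For such a sample, one gives up the numerical map and considers the broadened and STD-positive positions together.

Neither of your antibodies does this. The sugar resonances stay narrow and keep their heights. Your one wide signal was just as wide in the free glycan, so it is no evidence of binding. Interconverting linker conformers are one possible explanation.

Proceed in the standard way.

First, mark that methylene as undetermined and leave it out of the scaling. It does not disqualify the remaining signals.

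Second, measure each resolved sugar proton in the off-resonance and on-resonance spectra, and take the fractional loss, (I_off − I_on)/I_off. Use the same saturation settings for the two antibodies.

Third, if you have a series of saturation times, extract the initial build-up slope for each proton. This reduces the advantage enjoyed by protons with slow longitudinal relaxation. With only one time, state its value and avoid interpreting small differences.

Fourth, set the strongest proton for each antibody to 100% and express the others relative to it. Any residue with narrow lines and no effect above the noise can be listed as having no contact detected.

Finally, compare the patterns residue by residue. Since fucose is equally sharp in both mixtures, its small effect with the second antibody supports a less prominent place in that epitope. That is a statement about relative contact, and you would need a separate binding measurement to say which antibody holds the glycan more tightly.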